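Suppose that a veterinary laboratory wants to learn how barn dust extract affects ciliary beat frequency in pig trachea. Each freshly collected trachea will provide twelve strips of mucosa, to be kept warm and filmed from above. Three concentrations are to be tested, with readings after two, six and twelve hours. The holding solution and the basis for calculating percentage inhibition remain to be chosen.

A percentage needs a denominator, and here the obvious one, the fresh reading, will be half a day old by the end. Tissue removed from an animal may stay active without staying at its original rate, and the bath can influence which way it moves. If the strips slow spontaneously, the dust will be blamed for too much. If they quicken, real inhibition will be understated, or an early effect will seem to wear off.

Which happens in pig must be measured, but mouse trachea shows that both are possible. At 37.5 °C it sustains its beat frequency for twelve hours in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, without added calcium, magnesium or buffer. The frequency rises by approximately a third with glucose and declines without it. The rise is unexplained and also occurs in rich medium.

The laboratory should therefore run a twelve-hour pilot on untreated pig strips, comparing this solution with L-15 plus 10% fetal bovine serum. A suitable bath should preserve beating cells, bead transport and pH, including pH after extract is added. In the experiment itself, three strips from every pig should remain untreated, and each treated reading should be divided by their mean at the same hour.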